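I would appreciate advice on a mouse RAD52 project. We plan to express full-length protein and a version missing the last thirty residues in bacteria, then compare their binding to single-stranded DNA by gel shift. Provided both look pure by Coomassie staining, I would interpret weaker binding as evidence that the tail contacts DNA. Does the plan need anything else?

Add a check of ring form. Human RAD52 can make open and closed rings that look identical on denaturing gels. In one lab's untagged bacterial preparations, tail deletions enrich closed rings, which bind about tenfold less tightly. Labs' results differ, and mouse protein may behave differently, but a changed mixture could mimic a lost contact.

Run both proteins on high-resolution cation exchange and identify the peaks by electron microscopy class averages. Pool and assay any distinct forms separately. Give the tail a role in binding only if the weakness persists between matching forms, preferably open ones.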